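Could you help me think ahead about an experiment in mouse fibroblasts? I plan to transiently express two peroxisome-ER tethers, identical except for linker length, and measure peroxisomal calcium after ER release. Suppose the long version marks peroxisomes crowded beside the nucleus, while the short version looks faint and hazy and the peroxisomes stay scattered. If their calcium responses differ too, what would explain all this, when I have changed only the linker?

Pictures like these can arise because a linker can affect both how well a tether reaches peroxisomes and where those peroxisomes sit. That pattern is known in human HeLa cells, from qualitative evidence on one linker pair that also differs in rigidity. Why the linker has this effect is unsettled. Targeting or position might account for a calcium difference, or the faint construct might simply be less abundant. In mouse fibroblasts, each is a possibility to check.

Image both variants against a peroxisome marker 24 hours after co-transfection with your sensor. Compare cells of similar total tether brightness to see whether the differences persist at similar expression. If they do, first try comparing calcium in cells matched for tether signal on peroxisomes and for peroxisome position. If hardly any cells match, redesign the constructs.

Should you want either tether to stand in for native ACBD5, test it with ACBD5 both intact and depleted, since enhancement need not predict rescue. Report a construct effect unless electron microscopy shows different gaps while targeting, position and contact extent match.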